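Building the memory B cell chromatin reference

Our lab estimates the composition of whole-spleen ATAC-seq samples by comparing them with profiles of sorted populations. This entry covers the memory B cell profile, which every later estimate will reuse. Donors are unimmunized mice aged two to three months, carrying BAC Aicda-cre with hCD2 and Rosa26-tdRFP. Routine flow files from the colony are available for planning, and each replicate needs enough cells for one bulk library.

A permanent Aicda label records expression at any stage, including B cell development, when Cre can act without detectable hCD2. In young mice, most labeled mature cells may therefore be naive. A reference made from them would cause naive chromatin to be scored as memory in later samples.

1. Measure the background first. In each pilot mouse, find the RFP⁺ fraction of transitional T2 cells (b) and mature non-germinal-center cells (f). With stable labeling and equal survival, b/f approximates the developmental share. Near one, RFP alone tells you little. Cre-negative controls miss this because the recombination is real.
2. Gate live, single, dump⁻CD19⁺B220⁺CD138⁻ cells. Put CD3 in the dump, since some T cells carry the label.
3. Narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻. Do not collect yet, because cells labeled in development pass all these gates once mature.
4. Collect IgM⁻IgD⁻ cells, preferably with positive IgG or IgA staining. This step matters most, as switching supplies evidence of activation that is independent of RFP.
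5. For an unswitched reference, remove marginal zone cells and collect IgM⁺ cells bearing CD73, CD80 or PD-L2 in a separate tube. Record that memory lacking these markers is omitted.
6. Meet the library input by combining spleens, since looser gates readmit naive cells. Alternatively, immunize and sort with an antigen probe at least four weeks later.
7. Sequence the JH4 intron alongside unlabeled naive and germinal center cells. Compare the proportions of mutated sequences, because a few can inflate the mean. This shows enrichment and does not establish purity.
8. Repeat the pilot whenever driver, reporter or age changes. Laboratories have had mixed results, and less sensitive reporters or tamoxifen-pulsed Cre may give much less background.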